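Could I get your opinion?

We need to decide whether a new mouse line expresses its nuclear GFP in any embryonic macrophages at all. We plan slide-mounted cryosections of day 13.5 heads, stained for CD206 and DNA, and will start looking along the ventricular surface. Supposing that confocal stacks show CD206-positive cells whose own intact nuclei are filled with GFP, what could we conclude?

Most people would worry about macrophage autofluorescence, but that comes from cytoplasmic granules, and your signal would fill the nucleus.

I also notice that you're examining lightly attached cells after a series of washes. Such cells can be stripped off or moved, which misleads whenever the answer depends on their number or location. Ventricular surface macrophages do detach in cryosections and gather on the glass, so mapping them takes thick vibratome slices re-embedded in agarose before staining.

Your question, however, is only whether any macrophage expresses the reporter. Some cells may well be lost, and those you see may have moved, but neither event can put GFP into a nucleus. A positive cell answers you wherever it lands. Use the cryosections as planned, and if you see those cells, conclude that the line labels at least some embryonic macrophages.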